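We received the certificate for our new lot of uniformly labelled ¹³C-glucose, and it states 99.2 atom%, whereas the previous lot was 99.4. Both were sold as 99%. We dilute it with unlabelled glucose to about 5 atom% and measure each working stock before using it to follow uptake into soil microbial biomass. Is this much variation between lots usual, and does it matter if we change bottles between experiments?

Yes, that is ordinary variation between lots, and changing bottles is fine. Both meet the 99% specification.

At your dilution, the labelled material makes up about 4% of the glucose, so the same recipe would shift the working stock by only about 0.008 atom%. That is roughly 0.2% of its excess enrichment, far smaller than the usual variation among microbial biomass replicates. Because you measure each stock, even that difference is accounted for.

Just record the lot number, use each stock's measured enrichment in its own calculations, and carry on.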